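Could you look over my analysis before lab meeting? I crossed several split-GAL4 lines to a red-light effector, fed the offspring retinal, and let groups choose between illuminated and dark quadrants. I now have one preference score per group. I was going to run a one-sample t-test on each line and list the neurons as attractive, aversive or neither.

First rerun the lines interleaved with the matching empty split-GAL4, crossed to the same effector and given identical rearing, retinal and illumination. These controls can favour red light even when empty conventional GAL4 flies do not. Your test could then call inert neurons attractive and miss an aversive line sitting at zero. Estimate each effect as line mean minus control mean, using two-sample tests corrected for multiple comparisons. Reliably negative means relative avoidance, and reliably positive means relative approach. The attraction is not widely documented, so let your own control establish its size.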